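No signal, no delivery: that is the tempting reading when microbiologists attach a reporter enzyme to a bacterial protein to see whether it enters host cells. But some proteins travel well only with the reporter on their other end, perhaps because it otherwise covers a signal or upsets folding.

Electrophysiologists can be fooled too. A light-powered pump tested in frog egg cells may give no current with a fluorescent label fixed directly to its tail, yet work in a redesigned construct. In each case, the device for watching a molecule changes what the molecule does.

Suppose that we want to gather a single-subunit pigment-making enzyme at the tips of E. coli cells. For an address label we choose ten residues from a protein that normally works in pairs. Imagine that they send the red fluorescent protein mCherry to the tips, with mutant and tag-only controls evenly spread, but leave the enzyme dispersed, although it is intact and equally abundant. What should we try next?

Our confidence in the address rests on a single labelled version, and labels can lend interactions as well as block them. The enzyme might be masking the address, as the reporter perhaps masks a delivery signal. But the misleading construct could equally be the one that works. Although listed as a monomer, mCherry appears to cling weakly to itself, which could reunite fragments that hold on well only in pairs. Neither control would reveal this. The evidence is thin, but we could waste months rearranging the enzyme around an incomplete address.

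So go beyond swapping ends, and test pairing itself. Attach the fragment to superfolder GFP, a green protein, carrying the V206K change that keeps it single. Alongside, use two versions that favour pairs, V206A and N149Y, with the same linker and protein level, and check each tag alone. If only the pairing fusions reach the tips, add a leucine zipper, a small coupling module, to the single version. If that restores localization, try the zipper on the enzyme.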